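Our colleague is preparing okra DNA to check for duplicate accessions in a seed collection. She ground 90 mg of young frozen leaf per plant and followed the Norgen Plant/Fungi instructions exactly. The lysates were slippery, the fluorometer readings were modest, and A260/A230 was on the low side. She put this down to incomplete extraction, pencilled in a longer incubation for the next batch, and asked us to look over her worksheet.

The usual response to a weak extract is more time at 65°C, but that assumes release is the limiting step and overlooks column binding. Okra is rich in mucilage, and heating it in this kit's CTAB buffer may dissolve more material that keeps DNA off the silica.

We recommend trying ten minutes at about 25°C instead, with two or three inversions, before adding Binding Buffer I as normal. Young eudicot crop leaves can return from about one and a half to three times as much DNA this way. Okra itself is untested and the mechanism is uncertain, so she should verify the benefit before using valuable accessions.

She should take about ten spare powders, split each into equal weights, and heat only one portion, keeping both incubations at ten minutes. Fluorometric yields give the fold change as exp(mean(ln(unheated/heated))), and a Wilcoxon signed-rank test assesses the paired difference. If the unheated portions give more DNA, intact gel bands and A260/A230 nearer 2.0–2.2, she should process the collection without heat.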